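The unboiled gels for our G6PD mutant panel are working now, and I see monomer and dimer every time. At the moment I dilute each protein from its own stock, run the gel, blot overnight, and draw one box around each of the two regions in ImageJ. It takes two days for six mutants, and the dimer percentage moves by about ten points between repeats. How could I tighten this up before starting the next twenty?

I'd drop the blot and stain the gel directly, since purified protein doesn't need an antibody, and uneven transfer and saturation probably cause much of your scatter.

1. Normalize all stocks to 0.2 mg/mL in one buffer with fixed NADP+, because both concentrations affect dimerization.
2. Standardize the SDS concentration, incubation time and temperature, then run cold.
3. Load 1 to 2 µg on 15-well gels, each with duplicate wild type, and stain with colloidal Coomassie. Check linearity once with a dilution series.
4. Plot lane profiles in ImageJ, subtract the baseline, and divide each dimer band's area (there may be three) by monomer plus all dimer. Active G6PD can run mostly as monomer here while severe variants persist as a slower, defective dimer, so flag excess top band. This may not hold in every lab, so check it against activity.

Try one mutant in triplicate on two days first. If those agree, twenty will fit on two gels per repeat. For scarce or impure preps, use a fluorescent blot.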